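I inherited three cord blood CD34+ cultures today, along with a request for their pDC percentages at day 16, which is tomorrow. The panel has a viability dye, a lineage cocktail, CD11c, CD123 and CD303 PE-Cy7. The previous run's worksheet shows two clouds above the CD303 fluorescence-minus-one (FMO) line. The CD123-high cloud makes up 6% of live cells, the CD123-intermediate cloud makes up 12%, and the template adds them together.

Before reusing that template, I need to know why the intermediate cloud stains. Such cells can hold CD303 antibody nonspecifically, probably on CD64. If that explains the whole cloud, the inflation is (high + intermediate)/high, or (6 + 12)/6, which is threefold. The FMO cannot help, since an absent antibody cannot stick. Nor would I be reassured if our everyday Fc block made no difference, because this binding can survive it.

What I most need is a tube containing purified human IgG together with TruStain FcX. That pairing should strip away most spurious signal and leave true pDCs bright. Alongside it I will run each component alone, our everyday block, and unblocked cells. Because Cy7 tandems can bind through the dye, I will include IgG with monocyte blocker too.

Each blocker starts at 2.5 µL in a final 50 µL, although our IgG stock needs titrating. The cells sit for 15 minutes at room temperature, and I stain with the blockers still present.

Within the live, lineage-negative, CD11c-negative gate, I will tabulate CD303 brightness and percent positive for each cloud. The winning condition dims the intermediate cloud most without costing me CD123-high staining. I will use it on all three cultures and count the CD123-high cells that remain CD303-positive.

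If the intermediate cloud drops to background, I will list it as CD123-intermediate CD303-negative. It may contain some precursors, but that does not make the whole cloud pDCs or precursors. If it stays bright, I will sort the subsets and check CLEC4C transcript before believing it. The previous run cannot be restained, so its intermediate signal gets the note "unverified, possibly nonspecific."

Support for this approach comes from few donors and one protocol, and the CD64 explanation is unproven. I will repeat the comparison whenever we change the culture or conjugate.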